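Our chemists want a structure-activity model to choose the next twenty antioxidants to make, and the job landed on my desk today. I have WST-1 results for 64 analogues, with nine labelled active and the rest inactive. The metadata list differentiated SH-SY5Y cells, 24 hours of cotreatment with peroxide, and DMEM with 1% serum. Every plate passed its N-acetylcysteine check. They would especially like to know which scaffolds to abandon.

All 55 inactive labels come from DMEM with 1% serum alone. That medium can hide a protectant, and the plate check would pass regardless, because N-acetylcysteine is effective in both DMEM and Neurobasal. My model could therefore steer synthesis away from a useful scaffold.

Before fitting, I'll relabel those compounds "undetected in DMEM at this injury level" and request a rerun covering every scaffold. Half the plates should move, one day before treatment, into Neurobasal-A without phenol red or serum, supplemented with 0.4% antioxidant-free B27 and antibiotics. The rest get the original medium. I need peroxide titrated to matched injury, tight dose spacing, compound-only toxicity wells, and 5 µM carnosic acid as a reference that responds to medium. Cotreatment stays, with LDH and cell-free controls added.

My response variable, calculated per medium, will be 100 × (analogue with peroxide − peroxide alone) / (vehicle − peroxide alone). An analogue-by-medium interaction test will tell me whether medium matters for this series. It may not, since the evidence is thin and the mechanism unknown. I won't recommend abandoning any scaffold before those data arrive.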